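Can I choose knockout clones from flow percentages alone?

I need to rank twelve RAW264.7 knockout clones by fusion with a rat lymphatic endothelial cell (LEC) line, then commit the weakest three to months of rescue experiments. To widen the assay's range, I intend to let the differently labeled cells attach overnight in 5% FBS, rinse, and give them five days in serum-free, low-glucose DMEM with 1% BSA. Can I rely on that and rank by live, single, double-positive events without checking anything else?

Yes, the switch raises the double-positive fraction. With RAW264.7 and one or more rat LEC lines, it reaches about 30% of LECs, while 10% FBS gives under 2%, leaving little room to rank anything.

Reading that as fusion takes one check. Fusion is the likely explanation, but starved LECs might die and be eaten, and your gates would admit the macrophages that ate them. You could spend months rescuing an engulfment defect.

Set up parental co-cultures and LEC-only wells in each medium for five days. Add Hoechst and a viability dye, and obtain per-well totals of live LECs and double-positive cells. Examine 50–100 two-color cells, referring to starved LECs for comparison.

If only the percentage increases, or the LEC label is trapped in dots or vacuoles, rank by microscopically confirmed hybrids and experiment with shorter starvation or low serum. If the double-positive total increases too, and most have intact multiple nuclei with both labels throughout the cytoplasm, keep your protocol and pick the three clones by flow.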